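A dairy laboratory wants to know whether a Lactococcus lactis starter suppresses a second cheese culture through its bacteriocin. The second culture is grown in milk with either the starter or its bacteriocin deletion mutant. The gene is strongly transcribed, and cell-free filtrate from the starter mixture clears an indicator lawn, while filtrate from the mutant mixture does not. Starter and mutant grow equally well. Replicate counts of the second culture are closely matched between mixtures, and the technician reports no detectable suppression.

**1. What would a hasty verdict of "false negative" get wrong?**

It would assume that the bacteriocin never left the cells. That concern applies to proteins such as syringacin M, which has no known dedicated lysis gene. There, strong transcription can accompany no suppression, and the mixed culture needs drying to free the protein, followed by regrowth to reveal its effect.

**2. Which observation settles the matter here?**

The cell-free filtrate is active, and that activity depends on the bacteriocin gene. Working bacteriocin is therefore already in the milk around the second culture. Drying would add an unrelated stress with no release problem to solve.

**3. How should the result be calculated and reported?**

Use the ordinary comparison, log10(second culture CFU with mutant / second culture CFU with starter), with a confidence interval from independent replicates. Closely matched counts give a value near zero, and equal growth of starter and mutant makes the comparison fair. The technician's report stands: the bacteriocin does not detectably suppress this culture under these conditions.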